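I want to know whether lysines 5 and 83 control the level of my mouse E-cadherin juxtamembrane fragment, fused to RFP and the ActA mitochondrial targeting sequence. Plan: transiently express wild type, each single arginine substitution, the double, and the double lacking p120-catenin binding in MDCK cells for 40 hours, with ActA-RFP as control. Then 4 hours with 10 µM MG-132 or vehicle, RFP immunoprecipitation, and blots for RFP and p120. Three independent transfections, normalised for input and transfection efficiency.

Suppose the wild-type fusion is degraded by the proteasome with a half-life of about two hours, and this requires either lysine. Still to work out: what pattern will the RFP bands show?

ActA anchors the fusion on the outer mitochondrial membrane, facing the cytosolic ubiquitination machinery. Arginine keeps lysine's charge but cannot accept ubiquitin. Each normalised RFP band reflects the balance of synthesis and removal, and I take "either lysine" to mean that one alone suffices for degradation.

Is four hours of MG-132 long enough to see a change? A two-hour half-life means that synthesis replaces about 35% of the steady-state pool per hour. A complete block therefore adds about 1.4 pools, giving roughly a 2.4-fold level, which three transfections should resolve.

Wild type should be faint with vehicle and roughly two to two and a half times stronger with MG-132. K5R and K83R each retain a usable lysine, so both should behave similarly, perhaps starting somewhat higher. The double mutant should be strong with vehicle and barely change with MG-132. Removing its p120 binding should abolish p120 co-precipitation but leave the RFP band equally strong and insensitive, since both acceptor lysines are gone. ActA-RFP should stay essentially unchanged.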